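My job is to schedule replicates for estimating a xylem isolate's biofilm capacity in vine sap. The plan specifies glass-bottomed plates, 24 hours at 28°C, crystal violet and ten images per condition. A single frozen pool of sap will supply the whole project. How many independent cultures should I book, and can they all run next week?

Variation between sap batches would be the standard worry, but one pool removes it. More troubling is that every repeat shares the same stand-in for the organism's natural footing. If cells attach poorly to a stand-in, replication just makes a low estimate more precise.

Here glass replaces xylem. Even a strong biofilm former in broth can barely cover it in sap, probably for lack of cellulose-rich walls, so I could spend the week confirming a false negative.

I'll pilot a carboxymethyl cellulose–dopamine coating first. It can lift coverage about sixfold, though I can't assume that for this isolate. Making it takes one day of coupling, five of dialysis and then freeze-drying, which rules out next week. I'll coat overnight at 37°C with 0, 5, 10 and 20 mg/mL, adding 20 µL of 1 M NaOH per mL, and rinse three times. After comparing sap and broth, with growth readings and cell-free blanks, I'll set replicate numbers from the variation on the chosen surface.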